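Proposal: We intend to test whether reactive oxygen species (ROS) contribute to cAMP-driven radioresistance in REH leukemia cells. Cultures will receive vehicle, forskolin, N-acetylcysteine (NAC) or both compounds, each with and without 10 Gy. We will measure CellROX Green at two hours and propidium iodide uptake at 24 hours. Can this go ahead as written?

Review: A pathway's role is being judged by what an inhibitor takes away. That goes wrong if the inhibitor also changes survival by a separate route. NAC can do so in these cells: paired with 8-CPT-cAMP, it causes apoptosis without irradiation, which masquerades as lost protection and makes ascorbate the better scavenger.

That killing depends on the agonist, however. It occurs with 8-CPT-cAMP and a related analog, whereas your agonist is forskolin, which does not become lethal with NAC.

Proceed with NAC as planned. Normalise each irradiated viability to its unirradiated match, and compare forskolin's protection with and without the scavenger. A fall in both ROS and protection would support a role for ROS in the response to forskolin.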